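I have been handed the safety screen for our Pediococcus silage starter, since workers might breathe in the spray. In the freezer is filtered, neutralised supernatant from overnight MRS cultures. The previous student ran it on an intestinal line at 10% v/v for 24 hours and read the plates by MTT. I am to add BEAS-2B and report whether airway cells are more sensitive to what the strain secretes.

I can't simply reuse 10%. Around 3% plain MRS can halve the BEAS-2B signal, while a tolerant line may need tenfold more. Dividing by a matched control would leave me comparing two sets of badly damaged wells.

Those figures rest on limited evidence, so I'll titrate sterile, pH-matched broth on both lines, halving from 4% to 0.0625% and extending upwards for the intestinal cells. I'll compare lines only where broth leaves both at about 90% of untreated or better, quite possibly below 1%. There I'll divide supernatant viability by broth viability.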